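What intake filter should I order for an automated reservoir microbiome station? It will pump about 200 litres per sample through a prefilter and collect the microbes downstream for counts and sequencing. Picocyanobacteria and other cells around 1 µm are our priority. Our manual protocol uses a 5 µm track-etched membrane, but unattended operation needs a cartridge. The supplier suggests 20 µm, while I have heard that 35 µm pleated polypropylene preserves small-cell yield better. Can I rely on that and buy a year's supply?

A hasty order could give you a year of low cell counts that look like a property of the reservoir. If some organisms were lost more than others, the community profiles would be skewed too.

With cultured Synechococcus, 20 µm cartridges lose a third to a half of the cells, whether spun-bonded or pleated. The 5 µm membrane passes nearly all of them, so the rating alone is a poor guide. Fibrous media probably hold small cells within their thickness.

A 35 µm pleated polypropylene cartridge can bring recovery of that culture to about 90%, which makes it the right first purchase. It is a much longer step to trust any brand with a mixed community in 200 litres of dilute water. Settle that before the bulk order.

1. Buy a few 35 µm cartridges and assemble the actual intake, pump, tubing and collector.

2. Fill a mixed tank with enough reservoir water for a full sample and a reference. Count your target populations by flow cytometry, keeping picocyanobacteria separate from the other small cells.

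3. Pump the full 200 litres at the station's working flow, and recover the cells as you would in service.

4. Count the recovered material. For each population, recovery is final concentration times final volume, divided by starting concentration times volume pumped.

5. Process water from the same tank with your membrane as the prefilter, changing membranes as needed, and calculate recovery in the same way.

6. Make the comparison two or three times. If the cartridge is clearly worse, try a coarser grade first, or a different product. Either swap might leave the shortfall in place, so it needs its own counts.

Order the pump, housing and a few 35 µm cartridges today, and buy the year's supply of whichever cartridge recovers about as much as your membrane.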